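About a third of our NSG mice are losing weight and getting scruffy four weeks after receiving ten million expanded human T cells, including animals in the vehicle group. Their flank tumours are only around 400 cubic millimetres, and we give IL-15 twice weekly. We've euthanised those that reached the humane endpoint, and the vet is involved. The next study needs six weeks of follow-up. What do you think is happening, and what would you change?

This is most likely xenogeneic graft-versus-host disease, assuming the vehicle group also received T cells. Four weeks is typical after ten million cells, and IL-15 accelerates it. Tumours that size rarely explain it, although some lines cause cachexia.

To confirm, compare human CD45 and CD3 blood counts in sick and well mice, and request liver, lung and skin histology for T cell infiltrates. Have the vet exclude infection too, particularly Corynebacterium bovis if the skin is scaly.

For the next study, I'd drop to two to three million T cells and omit IL-15, or limit it to the first week or two if persistence requires it. Because that may cost efficacy, pilot two and five million cells, with and without IL-15, in about five mice per group for the full six weeks. Include tumour-only mice to check for cachexia and whether control tumours stay within limits. Donors vary considerably, so freeze enough cells to use the same batch in the main study.

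Weigh and score three times weekly, then daily once weight falls, keeping your current endpoints. Weekly human T cell counts can give early warning.

If you need the full dose or sustained IL-15, switch to MHC class I and II double knockout NSG mice, which develop much less disease. They are also my choice if there's no time for a pilot.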